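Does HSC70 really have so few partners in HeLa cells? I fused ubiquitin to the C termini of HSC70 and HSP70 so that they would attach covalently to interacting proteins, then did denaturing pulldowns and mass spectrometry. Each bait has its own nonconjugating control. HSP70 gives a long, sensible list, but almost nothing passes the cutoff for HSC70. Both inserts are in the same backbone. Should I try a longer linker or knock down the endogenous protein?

Lists like yours typically arise when the fused ubiquitin still has lysine 48. Chains probably grow from that residue and deliver the bait, with its attached partners, to the proteasome. HSC70 already helps route clients for degradation and can lose essentially every hit, while HSP70 is spared despite their similarity.

Check that codon before touching the linker or the endogenous protein. If it encodes lysine, remake both baits with K48R, along with controls lacking the two terminal glycines (ΔGG) and a ubiquitin-only control. Verify that the active baits form ladders on a blot and ΔGG does not.

Then repeat the denaturing pulldowns with about twelve active and twelve ΔGG samples each. Normalize to bait, fill gaps from the bottom 5% of intensities, and take the ratio of active to ΔGG means. Use 1,000 label permutations and a 5% false discovery rate, and drop ubiquitin-only hits. HOP, HIP and HSP90 should appear.

The mechanism is unproven and the evidence is limited to one cell line, so keep your old construct alongside for comparison.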